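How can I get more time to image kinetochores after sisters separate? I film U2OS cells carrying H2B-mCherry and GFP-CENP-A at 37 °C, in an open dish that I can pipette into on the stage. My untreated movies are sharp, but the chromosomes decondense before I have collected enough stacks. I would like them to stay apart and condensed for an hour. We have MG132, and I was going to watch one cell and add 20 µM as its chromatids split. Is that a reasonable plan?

**Best answer:** Yes, go ahead. The proteasome has to be inhibited after enough securin has gone for sisters to part, but while some cyclin B remains. Whether addition at onset achieves that depends on how quickly the drug acts in your cells.

It fails in Drosophila S2 cells, where the drug acts so slowly that a cell dosed at onset exits normally. People using S2 must dose many marked metaphases and keep those that enter anaphase about 30–60 minutes later. You have U2OS cells, which respond quickly enough for dosing at onset, so you do not need that head start.

1. Use your untreated movies to establish when nuclei normally reform.
2. Dilute the MG132 in warm medium so that the dish will reach 20 µM, and have the pipette ready.
3. Choose a metaphase cell and image it often enough to see separation as it begins.
4. Add the drug immediately at onset, mix gently and note the time. This step matters most. Addition 1–2 minutes before onset also works, but 1–2 minutes afterwards is too late.
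5. Leave the drug in and film for your hour. The chromatids should remain separate and condensed, with no nuclear reformation, long after untreated cells would have exited.
6. In a spare arrested cell, inhibit Cdk1 with 10 µM RO-3306 after 30–60 minutes of arrest. Exit should follow almost immediately.
7. Take a fresh dish for each attempt, since the other cells have now been exposed.

Watch each whole movie before classifying it. Arrested cells often return to a metaphase-like arrangement, and each chromatid mass in a human cell can organise its own spindle, so analyse those later frames separately. Cdk1 also stays active in this anaphase-like state, which means you should check your kinetochore findings against untreated anaphases.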